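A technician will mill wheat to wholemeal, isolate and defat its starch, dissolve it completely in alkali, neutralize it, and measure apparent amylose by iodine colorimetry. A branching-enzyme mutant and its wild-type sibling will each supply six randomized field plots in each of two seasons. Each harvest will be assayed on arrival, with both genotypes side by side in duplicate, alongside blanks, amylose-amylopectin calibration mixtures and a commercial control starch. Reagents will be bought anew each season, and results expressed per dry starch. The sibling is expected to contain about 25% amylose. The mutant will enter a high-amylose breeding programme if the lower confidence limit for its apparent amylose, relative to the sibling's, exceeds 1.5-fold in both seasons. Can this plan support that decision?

With the sibling near 25%, your mutant needs to be convincingly above about 37.5%, so what matters is whether anything could distort that ratio or leave it too uncertain.

A branching-enzyme mutant is likely to have longer amylopectin chains, which bind iodine and read as amylose. That would undermine a claim about true amylose content. Your criterion is apparent amylose, however, and those chains are a legitimate part of that trait.

High-amylose starch also tends to resist dissolution and can carry more lipid, both of which would depress the mutant's reading. Complete dissolution in alkali and defatting deal with these, while expressing results per dry starch removes differences in moisture and grain starch content. Amylopectin's background colour could pull the ratio towards one if you calibrated with amylose alone, but your mixtures account for it.

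New reagents could shift the colour response between seasons. Each ratio, though, comes from genotypes assayed side by side with that season's blanks and standards, which correct for changes in offset and slope. The control starch would show remaining drift, and assaying on arrival avoids unequal storage. Growing conditions may really change amylose content, which is why requiring a pass in both seasons is useful.

That leaves precision, with the six plots as replicates and duplicates averaged within them. If variation between plots were 5 to 10%, the ratio's 95% interval would extend roughly 7 to 14% either way. An observed ratio of about 1.6 to 1.7 would then be enough to pass. A mutant barely above 1.5 would probably fail, as a rule based on the lower limit intends.

Yes, the plan can support your breeding decision, and you should run it as designed.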